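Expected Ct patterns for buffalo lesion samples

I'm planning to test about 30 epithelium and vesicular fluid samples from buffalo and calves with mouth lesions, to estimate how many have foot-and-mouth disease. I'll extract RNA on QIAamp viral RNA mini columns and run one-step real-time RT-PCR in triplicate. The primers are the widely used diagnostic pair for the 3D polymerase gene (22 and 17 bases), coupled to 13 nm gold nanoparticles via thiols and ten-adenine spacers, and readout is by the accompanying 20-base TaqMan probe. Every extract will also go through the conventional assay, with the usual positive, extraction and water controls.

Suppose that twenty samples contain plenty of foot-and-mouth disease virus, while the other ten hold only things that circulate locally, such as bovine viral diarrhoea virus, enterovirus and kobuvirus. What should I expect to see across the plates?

A TaqMan signal requires three sequence matches: both primers must bind and extend, and the probe must bind between them to be cleaved. Your set recognises a stretch of 3D that is conserved across foot-and-mouth disease virus serotypes but differs substantially in other viruses.

Enterovirus and kobuvirus are also picornaviruses with 3D genes, so could attaching the primers to gold let them register? That would require both primers to misprime on the same template and the product to contain a probe site. The gold and spacers may alter amplification efficiency, but they leave the recognition sequences unchanged and cannot supply that site. Bovine viral diarrhoea virus, a pestivirus, is more distant still.

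You should therefore see twenty positives and ten negatives. The virus-rich samples should give clear sigmoid curves at roughly Ct 12–25, with vesicular fluids often among the earliest and triplicates agreeing within about half a cycle. The other ten should stay flat, with no Ct, even if they contain plenty of those other viruses. Positive controls should fall in their usual range, while water and negative extraction controls stay flat.

The conventional assay should identify the same twenty. Ct values may shift a little between primer formats, but these samples are too far above the detection limit for that to change a call. Your estimate will be 20 of 30, or about 67% of the samples tested.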